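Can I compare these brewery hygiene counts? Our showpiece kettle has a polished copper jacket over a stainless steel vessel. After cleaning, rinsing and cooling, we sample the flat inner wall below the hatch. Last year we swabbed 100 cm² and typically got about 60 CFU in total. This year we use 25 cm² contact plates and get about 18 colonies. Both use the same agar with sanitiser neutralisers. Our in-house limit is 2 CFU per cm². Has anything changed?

Those figures suggest little has changed. Convert them to counts per area and compare them in the ordinary way.

The mention of copper is worth a moment's thought. When bacteria sit on bare copper, pressing gel onto the metal can recover 100–1,000 times more colonies than swabbing it. Damaged cells seem to recover on the gel, whereas rubbing and mixing finish them off. However, you sample the inner wall, which is stainless steel. The jacket never touches those bacteria, and on steel the two techniques usually come close to each other.

Here is how to proceed.

1. Confirm that last year's 60 CFU refers to the whole swab. If only part of the liquid was plated, the total should be colonies × dilution factor × total volume ÷ plated volume.

2. Divide by the area. Last year gives 60 ÷ 100 = 0.60 CFU per cm², and this year gives 18 ÷ 25 = 0.72 CFU per cm².

3. Compare the densities. The ratio is 1.2, which is easily explained by normal collection differences and counting noise. A count of 18 has a standard deviation of about four colonies from chance alone.

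4. Plot each sampling date and mark when you switched techniques. Record blank plates as below detection. Look for a sustained climb, and don't read much into a small step at the changeover.

5. Check individual results against your limit, which corresponds to 50 colonies on a 25 cm² plate. If one exceeds it, reclean and resample as you normally would.

Keep the sampling spot, incubation and delay after cleaning consistent. Your typical results are comfortably within the limit in both years, and you have no reason to apply a copper correction to either set.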